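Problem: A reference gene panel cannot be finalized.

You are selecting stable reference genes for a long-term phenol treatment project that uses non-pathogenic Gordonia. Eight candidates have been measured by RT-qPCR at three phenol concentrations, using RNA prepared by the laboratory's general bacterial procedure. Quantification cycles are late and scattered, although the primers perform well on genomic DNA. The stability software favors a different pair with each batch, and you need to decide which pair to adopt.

Re-extract from fresh cultures using concentrated lysozyme and silica columns before choosing any genes. Scarce or fragmented RNA can scramble stability rankings, and general protocols often cope poorly with Gordonia's lipid-rich wall.

For every 10 mg of drained cells, use 100 µL of 40 mg/mL lysozyme, leaving out detergent. After an hour at 37 °C, add the column kit's lysis buffer and finish according to its manual. Expect intact RNA from almost every sample. Steel bead beating and lysozyme followed by TRIzol both tend to fail. Repeat the ranking once gels show clean 23S and 16S bands.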